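A marker is known to be specific only among the cells in which someone has checked it.

O4, for example, identifies the myelin-forming lineage in brain tissue. Yet rat fat stromal cells given the single factor Sox10 display it without fully converting, so scoring O4 makes incomplete reprogramming look successful.

Likewise, the 12-kb Crx-Cre mouse line, used to delete genes in photoreceptors, also acts in pigment epithelium and brain. With an essential gene, this probably explains disordered retinal layers that would otherwise be attributed to photoreceptors.

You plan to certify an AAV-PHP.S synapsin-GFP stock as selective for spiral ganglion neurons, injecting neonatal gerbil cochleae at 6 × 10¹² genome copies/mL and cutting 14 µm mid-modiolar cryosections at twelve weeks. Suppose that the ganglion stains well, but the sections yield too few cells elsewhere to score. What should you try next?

Letting the promoter vouch for the unscored cells would be trusting it as others trust O4 or Crx-Cre. Inner hair cells, like the pigment epithelium, lie near the target and outside the survey, so you would overstate selectivity.

In these injected ears, expect most inner hair cells to express GFP despite the synapsin promoter. High local dose may be responsible. We advise changing both plane and thickness: 220 µm sections perpendicular to the modiolus retain long hair cell rows with their neurons. Incubate with antibodies to GFP, calretinin and parvalbumin for 72 hours, apply secondaries for 48, then clear and report labelling separately for each type.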